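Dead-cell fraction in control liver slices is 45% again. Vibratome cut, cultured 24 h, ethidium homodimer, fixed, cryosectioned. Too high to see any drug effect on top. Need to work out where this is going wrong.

My first suspect is the stain: ethidium homodimer isn't fixable, so it can reach previously live nuclei during processing. Hoechst and SYTOX Green can spread to all nuclei when cryosections are wetted, and ethidium may too. I'll image a stained slice live, then its sections dry, without mountant, and again after wetting, using both fresh and 24 h slices.

1. If labeling rises after processing, it's artifact. If only wetting raises it, I'll count from dry images. Otherwise I'll switch to a fixable amine-reactive dye or TUNEL.
2. If both faces are dead from the start, it's cutting damage. I'll use a fresh blade, slow advance and ice-cold oxygenated buffer, and exclude the outer 30 µm.
3. If the center dies by 24 h, it's probably hypoxia. I'll use 200 to 250 µm slices, rocked in Williams' E under 80 to 95% oxygen with 5% CO2.

If it's still unclear, I'll fall back on ATP per mg protein, with H&E alongside.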